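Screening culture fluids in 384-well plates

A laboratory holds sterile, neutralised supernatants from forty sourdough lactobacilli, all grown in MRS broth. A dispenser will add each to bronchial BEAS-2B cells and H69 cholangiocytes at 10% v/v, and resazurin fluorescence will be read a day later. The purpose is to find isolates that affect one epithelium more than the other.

A single-dose screen should be preceded by a titration of the broth. Roughly 3% uninoculated MRS can halve the MTT signal of BEAS-2B within a day, whereas H69 needs about ten times as much. At 10%, even an inert isolate could therefore appear selective for airway cells. Matched broth wells cannot correct this, because little signal remains to divide by. These approximate values rest on limited MTT evidence, so establish your own with resazurin.

Using the screen's medium, seeding density and timing, dilute pH-matched broth twofold from 4% to 0.0625%, adding doses towards 40% for H69. Express viability as 100 × (treated − blank)/(untreated − blank). Each line's ceiling is the highest concentration that preserves about 90% viability, and for BEAS-2B it may lie below 1%.

Program the dispenser to stay under the lower ceiling for both lines. Divide each supernatant's viability by that of the same concentration of broth, and display both against untreated cells. An isolate that merely matches the broth has shown no toxicity of its own.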